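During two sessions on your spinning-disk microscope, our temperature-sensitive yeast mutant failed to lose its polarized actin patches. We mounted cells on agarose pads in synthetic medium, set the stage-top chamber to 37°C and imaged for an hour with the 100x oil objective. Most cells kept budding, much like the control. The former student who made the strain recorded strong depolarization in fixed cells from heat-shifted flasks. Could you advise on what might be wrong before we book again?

Most likely your cells never reached 37°C. An oil objective draws heat through the coverslip, so the field you are imaging can sit several degrees below the chamber setting, enough for many ts mutants to keep growing. The other candidates are a strain that has reverted or been mixed up, or a phenotype that is weaker in synthetic medium, if the student used YPD.

Before booking, repeat the flask experiment from frozen stock, alongside the isolate you imaged and the control. Grow them to early log phase at 25°C in both the student's medium and yours, and shift to a 37°C shaking water bath. Fix samples in about 4% formaldehyde at 0, 30, 60, 120 and 180 minutes, stain with phalloidin and score at least 100 small-budded cells each. The late samples matter because heat shock alone depolarizes wild-type actin, with recovery over roughly one to two hours. Check that the student's records included that control. If your control never depolarized on the microscope, that also suggests the warming was too weak or slow.

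If the mutant depolarizes in your medium in flasks, concentrate on stage temperature. Ask for an objective heater or full enclosure when you book, and allow at least an hour to equilibrate. Put a fine thermocouple in a dummy pad directly over the oiled objective, and adjust until it reads 37°C. Mount mutant and control on neighboring pads, seal against drying and image for at least two hours. If the objective cannot be heated, shift cells in the water bath and image a fresh aliquot within a few minutes at each time point, or use fixed cells.

If only the frozen stock responds, replace your working isolate, remaking the tagged strain if necessary. If only the student's medium works, try a longer shift or 38°C in yours. If nothing responds, check growth on plates at 37°C and sequence the allele before spending more microscope time.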